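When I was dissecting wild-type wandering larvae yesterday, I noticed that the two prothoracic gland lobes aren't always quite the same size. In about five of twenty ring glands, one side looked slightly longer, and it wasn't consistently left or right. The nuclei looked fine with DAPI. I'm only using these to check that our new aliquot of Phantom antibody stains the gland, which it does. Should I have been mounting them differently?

No, your mounting sounds fine. The two lobes aren't perfectly symmetrical, and the ring gland is soft enough that one side easily stretches during dissection or lies at a different angle under the coverslip. A slight difference with no consistent side and normal nuclei is what you'd expect from wild type.

You wanted to know whether the new Phantom aliquot stains the gland, and it does, so go ahead and use it. If you ever need to measure gland size, leave the gland attached to the brain and support the coverslip with a spacer so it isn't flattened.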